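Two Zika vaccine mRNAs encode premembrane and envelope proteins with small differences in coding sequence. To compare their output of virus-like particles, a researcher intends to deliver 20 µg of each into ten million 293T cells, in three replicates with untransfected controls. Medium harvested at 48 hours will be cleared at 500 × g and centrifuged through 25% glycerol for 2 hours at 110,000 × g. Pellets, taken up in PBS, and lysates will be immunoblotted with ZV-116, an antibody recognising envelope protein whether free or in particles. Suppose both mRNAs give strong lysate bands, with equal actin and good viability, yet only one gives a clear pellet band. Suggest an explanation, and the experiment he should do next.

Ultracentrifugation carries particles through the glycerol cushion, while soluble envelope protein mostly stays above it. The antibody detects both forms, but only pellets and lysates were examined. Strong lysate bands show that both mRNAs are delivered and translated, so the missing pellet band points to a later defect. The sequence differences probably impair particle assembly or release, leaving envelope protein either retained in cells or secreted in a form that does not pellet.

He should next immunoblot equivalent amounts of cleared medium, post-spin supernatant and pellet for both mRNAs, concentrating the liquids if necessary. Envelope protein in the medium and supernatant but not the pellet would indicate secretion without stable particles. Its absence from the medium would indicate intracellular retention.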